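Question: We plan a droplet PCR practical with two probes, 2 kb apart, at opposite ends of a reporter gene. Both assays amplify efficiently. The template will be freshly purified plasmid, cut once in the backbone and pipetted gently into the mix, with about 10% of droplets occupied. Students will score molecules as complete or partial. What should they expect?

Best answer: Calling a molecule complete only when two signals coincide can be risky, because anything that separates or drops a signal looks like breakage. With RNA, reverse transcription can do this, whether in a tube or in droplets, so intact transcripts are undercounted. Labs' results vary for unexplained reasons, and anyone assaying RNA this way should validate on RNA of known integrity.

That artefact, however, requires a copying step ahead of the PCR. Your plasmid is already DNA and enters the droplets directly, and the backbone cut leaves both targets on one molecule.

Expect the great majority of occupied droplets to show both colours. Under about 6% partial patterns is achievable with full-length DNA. Run the practical as planned.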